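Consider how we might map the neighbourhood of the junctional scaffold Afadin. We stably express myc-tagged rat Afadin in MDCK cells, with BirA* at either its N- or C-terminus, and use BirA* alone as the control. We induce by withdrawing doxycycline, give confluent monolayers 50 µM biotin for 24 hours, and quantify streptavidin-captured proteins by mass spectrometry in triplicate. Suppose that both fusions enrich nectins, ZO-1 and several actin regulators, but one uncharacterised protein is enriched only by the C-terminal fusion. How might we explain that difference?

I first think about reach. BirA* labels accessible lysines within roughly 10 nm, while Afadin is a protein of about 200 kDa with long, flexible regions. Its Rap1-binding domains lie at the N-terminus, its nectin-binding PDZ domain is near the middle, and its F-actin-binding region is towards the C-terminus. I would therefore expect the two fusions to label overlapping but distinct sets of proteins.

Could the ligase have displaced one fusion from junctions, so that it labels strangers? To explain this result, the C-terminal fusion would need a substantial pool somewhere else. Both fusions enrich nectins and ZO-1 over free BirA*, which is good evidence that both reach junctions. A separate pool should also bring a group of proteins from that compartment, rather than one isolated hit. I can't exclude a minor pool, but it is an unlikely explanation.

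I also wonder whether the difference is just a cutoff effect. A scarce protein might narrowly pass with one fusion and narrowly fail with the other, especially if their expression differs. A roughly twofold difference could do that, so I would compare its intensities directly between fusions, scaled to the shared neighbours. A consistent severalfold preference would dispose of this concern.

My leading explanation is position: the protein lies nearer Afadin's C-terminal region, perhaps on the adjacent actin or with a partner bound there, and is poorly reached from the N-terminus. I would treat it as a candidate neighbour of that end, without inferring direct binding or reading its absence from the other list as evidence against it. To follow up, I would check whether it colocalises with endogenous Afadin at junctions, then test whether reciprocal labelling or its recruitment depends on Afadin's C-terminal region.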